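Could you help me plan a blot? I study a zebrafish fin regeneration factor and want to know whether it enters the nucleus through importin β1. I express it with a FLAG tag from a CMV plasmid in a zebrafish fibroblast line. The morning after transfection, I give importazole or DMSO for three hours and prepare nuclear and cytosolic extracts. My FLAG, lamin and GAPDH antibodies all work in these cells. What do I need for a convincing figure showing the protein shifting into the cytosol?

Plan for the possibility that your cytosolic band gets weaker even if import is blocked. Within three hours, importazole can lower the overall amount of a transiently expressed protein. Waiting for a cytosolic increase could make you miss a real effect, while reading only the nuclear band could exaggerate one. Your figure needs to show that nuclear loss exceeds the general decline.

1. Transfect parallel dishes with a non-nuclear protein carrying the same FLAG tag and CMV promoter. This is the key addition, because lamin and GAPDH are long-lived and can stay level while plasmid products fall.
2. Give both constructs drug and DMSO in at least three independent experiments. Save some whole lysate before fractionating.
3. Probe both fractions for lamin and GAPDH to check purity. Calculate N as nuclear FLAG over lamin, and C as cytosolic FLAG over GAPDH.
4. Estimate the general decline from the control's cytosolic change, and treat its nuclear signal as background.
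5. For each experiment, calculate R = (N_drug / N_DMSO) / (C_drug / C_DMSO). A loss shared by both compartments cancels out.
6. Conclude that import is impaired if R is reproducibly below one and the control has no similar nuclear loss. A value near one, with both bands weaker, suggests there is simply less protein. Do not trust R if your nuclear band approaches background.

The evidence for the decline comes from a few related proteins in HeLa cells, and labs differ, so your fish cells may not show it. The control may also turn over differently from your factor. Check both points by blotting the saved drug and DMSO lysates for each construct. If totals fall sharply, test viability and reduce the dose or time.

For independent support, try co-immunoprecipitating importin β1 and imaging a mutant that binds it poorly.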